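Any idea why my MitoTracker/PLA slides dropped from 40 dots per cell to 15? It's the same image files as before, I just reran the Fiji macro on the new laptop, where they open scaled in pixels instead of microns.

The lost calibration is almost certainly the cause. Analyze Particles reads its size range in the image's units, so a limit of 0.1 to 3 µm² becomes 0.1 to 3 pixels, and all but your smallest dots get rejected.

Restore the scale and rerun one image:

- Get the pixel size from the acquisition metadata or the old computer, and enter it under Image > Properties, including the z-step for stacks. If you get 40 again, you've confirmed it.
- For a lasting fix, open the originals through Bio-Formats, or add setVoxelSize to the macro just after opening. Also check Analyze > Set Scale for a Global setting, which can override each file's calibration.

If the count is still off with the correct scale, compare the two installations:

- Check Black background under Process > Binary > Options, since a mismatch can invert masks and change what watershed does.
- Check that the channels open in the same order and at the same bit depth, so the macro is thresholding the PLA channel as before.

Overlay the detected dots on a couple of raw images to make sure they match what you see, then rerun everything analyzed on the new laptop, controls included. Having the macro stop whenever the unit is pixels will catch this next time.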